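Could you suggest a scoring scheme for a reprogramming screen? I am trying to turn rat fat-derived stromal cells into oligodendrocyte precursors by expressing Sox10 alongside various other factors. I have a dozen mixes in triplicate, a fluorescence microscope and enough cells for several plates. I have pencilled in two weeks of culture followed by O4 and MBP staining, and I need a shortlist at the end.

Change both the date and the stain. Converted cells only start appearing after three to four weeks, so fix at four and six. Rank mixes by the percentage of cells combining myelin-associated glycoprotein (MAG) with a compact, branching shape. Use vector-only wells to set background and Sox10-only wells as the comparison. O4 would flatter weak mixes, since Sox10 alone produces multiplying, O4-positive cells that remain incompletely converted. MBP, like MOG, O1 and CNPase, is detectable before treatment. MAG is not, and it arrives unusually early in this conversion.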